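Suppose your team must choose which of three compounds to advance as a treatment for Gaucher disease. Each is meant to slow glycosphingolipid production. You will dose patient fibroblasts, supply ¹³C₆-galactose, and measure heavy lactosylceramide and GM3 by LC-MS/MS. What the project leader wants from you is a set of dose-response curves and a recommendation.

Your ranking depends on a strong untreated signal, so leave glucose at 25 mM when adding your 2.5 mM tracer. Dilution arithmetic says to lower it, but partial or complete withdrawal reportedly suppresses labeling badly, presumably because synthesis falters. Your curves could then sink into noise. That warning rests on little evidence, so try untreated wells before changing the medium.

Next, build each curve from M+6 plus M+12. Cells route galactose into both hexose positions even with plentiful glucose, and counting only M+6 discards over two thirds of your labeled product.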